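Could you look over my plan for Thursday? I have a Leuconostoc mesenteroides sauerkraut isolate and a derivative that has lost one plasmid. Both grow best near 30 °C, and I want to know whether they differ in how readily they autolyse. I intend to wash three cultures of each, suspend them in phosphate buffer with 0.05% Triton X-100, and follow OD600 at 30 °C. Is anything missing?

Matching curves from that plan could wrongly suggest that the plasmid is irrelevant, because Triton permeabilizes membranes and can mask strain differences. Simply omitting it may leave too little lysis at 30 °C.

Split each suspension four ways: 30 °C and 37 °C, each with and without 0.05% Triton. Treat detergent-free 37 °C as a main comparison. Calculate percentage lysis as 100 × (1 − ODt/OD0) from blank-corrected readings, and judge each condition's strain gap against variation between cultures. The evidence comes from one lactococcal family, so check that warming actually increases lysis in your isolate.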